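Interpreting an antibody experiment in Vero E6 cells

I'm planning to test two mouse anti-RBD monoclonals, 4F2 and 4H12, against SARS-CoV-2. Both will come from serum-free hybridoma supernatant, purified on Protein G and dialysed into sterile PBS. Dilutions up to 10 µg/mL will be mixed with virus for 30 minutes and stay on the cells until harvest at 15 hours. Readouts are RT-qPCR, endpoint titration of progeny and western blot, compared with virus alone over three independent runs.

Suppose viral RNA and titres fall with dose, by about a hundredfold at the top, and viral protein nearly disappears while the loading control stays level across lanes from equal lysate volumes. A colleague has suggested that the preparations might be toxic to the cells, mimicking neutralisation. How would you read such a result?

Toxicity could in principle lower all three readouts, since each depends on living host cells. The first question is what reaches those cells. Serum-free culture avoids bovine immunoglobulin, Protein G removes most other medium components, and dialysis removes the acidic elution buffer and small solutes. What remains is essentially mouse IgG in PBS, at a modest 10 µg/mL, directed against a viral protein. Trace endotoxin may persist, but Vero E6 cells are fairly insensitive to it and cannot make type I interferon.

The next question is where the cells go. A hundredfold reduction through cell killing would require most of the monolayer to be lost within 15 hours. Because equal lysate volumes were loaded, that loss would weaken the loading control, yet it stays level. A nonlethal metabolic shutdown could spare a stable housekeeping protein, but one this profound is implausible for such a preparation.

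Finally, antibody travels with the harvested supernatant into the titration, where it could neutralise progeny and exaggerate the fall in titre. Serial dilution reduces this effect, and it cannot account for the matching losses of viral RNA and cellular viral protein.

The result is therefore best read as real, dose-dependent neutralisation by 4F2 and 4H12, with about 99% lower viral output at the top dose. Because antibody remains throughout, that figure may include inhibition of secondary spread as well as initial entry. An identically purified isotype control and a viability assay on uninfected cells would document the point, but toxicity is not a credible explanation for these data.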